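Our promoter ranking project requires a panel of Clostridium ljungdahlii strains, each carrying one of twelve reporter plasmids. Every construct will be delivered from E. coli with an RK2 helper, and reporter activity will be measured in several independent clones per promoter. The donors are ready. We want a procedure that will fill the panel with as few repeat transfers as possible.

1. Pour all the rich, antibiotic-free mating agar about two weeks beforehand, and use it well dried and anaerobic. Making plates just before the experiment reduces transconjugant numbers, and a promoter without clones cannot be ranked.
2. For each construct, grow 40 mL of recipient to OD600 0.2–0.3, and 40 mL of donor and 10 mL of helper to OD600 0.2–0.5. These amounts work, though they may not be the best. Transfer is rare enough that a small mating can give nothing.
3. Wash the E. coli to clear antibiotics and oxygen. Resuspend them in 100–200 µL of anaerobic medium and combine with the recipient pellet in its remaining liquid.
4. Apply about 100 µL to each plate. Do not dilute for easier spreading, because a larger volume sacrifices clones even on old agar.
5. Incubate anaerobically at 37 °C for 12–20 hours, letting the mixture dry fully.
6. New transconjugants can struggle on surfaces, so embed the harvest in selective medium with 1.5% low-melting-point agarose at about 37 °C. Take verified clones forward to the reporter assay.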